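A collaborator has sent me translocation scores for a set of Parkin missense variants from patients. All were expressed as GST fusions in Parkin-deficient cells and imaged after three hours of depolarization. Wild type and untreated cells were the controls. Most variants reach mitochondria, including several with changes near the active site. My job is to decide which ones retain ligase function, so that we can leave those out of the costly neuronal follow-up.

I cannot clear any variant from these scores. Translocation reflects ligase function only when it depends on Parkin depositing ubiquitin for PINK1 to phosphorylate. GST forms dimers, and that lets even dead C431A accumulate on the little phospho-ubiquitin already available. An inactive patient variant could therefore pass, and the wild-type control would never warn me.

I will request the variants with HA or monomeric GFP, where recruitment needs the feedback. Wild type and C431A must be run with both that tag and GST. GST-C431A with A320R should lose recruitment, confirming dependence on phospho-ubiquitin binding. These controls matter because rescue has only been shown by overexpression in one cell line. We will score over 100 cells per condition in three experiments, alongside vehicle.

Variants that translocate only with GST stay in the follow-up as possible catalytic defects, pending a direct ubiquitination assay. To ask whether they still bind E2, I can make multivalency work for me by adding C431A and the oligomeric Ash tag, then looking for foci with an E2 fused to tetrameric Azami-Green.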